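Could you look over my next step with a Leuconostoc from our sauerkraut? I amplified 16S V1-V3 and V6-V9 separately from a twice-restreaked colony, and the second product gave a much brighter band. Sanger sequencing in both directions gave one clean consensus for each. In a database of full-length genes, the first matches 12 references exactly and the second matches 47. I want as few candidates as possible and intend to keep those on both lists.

Your intersection is the right approach. Adding a region can worsen resolution when a mixture model has to explain read counts from a community. There, uneven amplification and erroneous reads can bring in extra references, which makes it worthwhile to compare single-region and joint fits. You have one consensus per region from a purified isolate, and no counts are being fitted. The brighter band never enters the calculation, and your shared list cannot exceed 12 entries.

Go ahead as follows.

1. Confirm that you trimmed the primers and poor-quality ends before searching.
2. Make sure both searches used the same database release and returned every exact match across the whole trimmed sequence.
3. Keep the accessions found in both results, and report them as equally compatible with your data.

If nothing is shared, reinspect the traces and tube labels, and consider that your isolate's sequence may be missing from the database. If several references remain, sequencing the intervening part of the gene may separate them, although different strains can have identical 16S genes.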